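A binding reagent responds only to sites it can touch. Some histidine-tagged proteins carrying positively charged peptides, for example, are plentiful in a bacterial extract yet escape a nickel column. The tag is possibly obscured, and a long incubation with the detergent sarkosyl improves recovery.

Likewise, a protein may overlook its lipid partner on a membrane already coated with blocker, which possibly lies over the lipid. Supplying protein and blocker together improves detection. In each case, handling changes the result without any more target being supplied.

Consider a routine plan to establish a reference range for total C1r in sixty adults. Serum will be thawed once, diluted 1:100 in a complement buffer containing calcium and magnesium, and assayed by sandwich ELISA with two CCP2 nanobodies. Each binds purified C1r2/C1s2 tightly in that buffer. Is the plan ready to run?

The buffer preserves a multiprotein complex, although the aim is to count one of its members. Subunits kept together can shield one another. Nearly all serum C1r is held in C1, which includes the C1q missing from the binding test. The CCP2 epitopes thus resemble the tag and the lipid, with the surrounding complex in the blocker's position. The reference range could come out far too low.

The diluent must change first. Such nanobodies can fail in serum, probably through masking by C1, and merely leaving out calcium is insufficient. Chelate it, using 1 mL of 0.5 M EDTA per 100 mL of PBS with Tween and BSA, to give 5 mM. Use this for sera and standards alike. Since complete recovery is unproven, confirm that extra EDTA adds no signal and that dilution-corrected concentrations agree.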